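Dear student,

Collagen's X-ray scattering peaks can vanish when muscle is embedded in Technovit 9100 resin, and nobody knows why. The fragile muscle filaments still give peaks, though at smaller spacings. Preservation can treat two parts of one specimen so differently that their signals no longer represent the original. Now consider your plan.

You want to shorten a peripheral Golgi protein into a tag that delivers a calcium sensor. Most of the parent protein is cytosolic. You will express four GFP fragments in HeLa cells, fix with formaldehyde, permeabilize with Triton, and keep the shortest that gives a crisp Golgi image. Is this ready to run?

Your specimen also has two parts, bound and free protein, and you will see both only after treatment. The mechanism needn't match the resin's. Here, free protein probably washes out, so a feeble tag can look excellent, even beside fragments that look dispersed. Processing can also erase real targeting and cost you a good tag. Labs' results are mixed, so check each fragment both live and fixed.

Before deciding which domains you can discard, measure targeting in living cells. Keep expression near endogenous levels, mark the Golgi with BODIPY TR ceramide, and take unsaturated confocal images at 37°C. Subtract background, then divide GFP fluorescence inside the marker's outline by that of the whole cell. Do this for 20–30 cells per fragment, and keep the shortest whose share matches the parent's.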